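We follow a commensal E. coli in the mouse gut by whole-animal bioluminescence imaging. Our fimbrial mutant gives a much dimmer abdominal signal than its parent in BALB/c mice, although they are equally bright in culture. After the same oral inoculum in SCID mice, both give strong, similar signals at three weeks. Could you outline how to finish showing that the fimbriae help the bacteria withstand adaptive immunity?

Matching images can arise because removing immunity removes the mutant's problem, or because a large inoculum in a permissive host lets a weak colonizer fill the available space. One dose cannot distinguish these. Such masking is only thinly documented, so test it directly.

1. Image both strains in SCID mice at the existing inoculum and one or more tenfold dilutions.

2. Find a level where the parent consistently shines well above background and the mutant falls behind. Verify by plating, since gut luminescence also depends on oxygen.

3. Repeat with around ten new mice per group, including a complemented mutant. Show every level tested.

4. Dose both hosts identically, subtract mean log10 mutant flux from mean log10 parent flux, and test the strain-by-host interaction at each level. A mutant at background gives only a lower bound.

5. Image BALB/c mice in the first few days, and measure antibodies later.

Separation in SCID mice shows that the fimbriae do something besides resisting adaptive immunity. Your hypothesis gains support if the strains match near the parent's colonization threshold and the BALB/c defect develops alongside adaptive responses.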